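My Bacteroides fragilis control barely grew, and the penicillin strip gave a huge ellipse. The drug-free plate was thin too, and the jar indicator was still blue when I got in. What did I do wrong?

Most likely the jar never became properly anaerobic. A methylene blue indicator should be white after a night's incubation, and oxygen would explain the thin growth on both plates. A struggling lawn exaggerates the ellipse, and B. fragilis is normally penicillin resistant, so discard that reading and any test results from the same jar.

The likeliest cause is a leaking lid, so clean the rim, look for cracks, and reseat or replace the O-ring. Next is the sachet, which may have been expired, too small for the jar, or left in air too long. Use a fresh one rated for the volume and close the lid within a minute of opening it. If yours is the older system that needs water and a palladium catalyst, check that water went in, and replace the catalyst or dry it at 160 °C for two hours.

To tell these apart quickly, set up the suspect jar and a known good one, each with a fresh sachet, a new indicator and a streak of the control. The sachets should warm up, and the indicators should fade over several hours. If only your jar stays blue, it leaks. If both do, try another lot of sachets and indicators. If both clear, the original sachet or the way the lid was closed was probably at fault.

For the repeat, use a fresh, well grown subculture rather than colonies from the failed plates. Make a McFarland 1 suspension, swab it onto Brucella blood agar with haemin and vitamin K, and get the plates into the jar within about 15 minutes. Incubate at 35 to 37 °C for the time your strip instructions specify, usually 24 to 48 hours. Check the indicator before going home, while there is still time to rescue the run. If it turns white and growth is still thin, try fresh plates and a new control vial. A sealed anaerobic pouch will do while you replace a bad jar.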